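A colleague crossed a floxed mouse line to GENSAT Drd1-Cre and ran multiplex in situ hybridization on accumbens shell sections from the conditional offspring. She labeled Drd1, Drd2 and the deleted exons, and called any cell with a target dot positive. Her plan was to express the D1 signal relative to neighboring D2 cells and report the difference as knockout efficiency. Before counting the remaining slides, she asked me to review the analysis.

I told her that the D2 cells need testing too. This driver can remove a floxed gene's mRNA from most shell D2 neurons. Recombination is permanent, so the small overlap between adult D1 and D2 markers offers no protection against earlier Cre expression. Her ratio could make extensive loss in both types look like a poor knockout.

I recommended staining Cre-negative, conditional and germline-null sections together. The null matters because a one-dot rule can score about a fifth of null cells positive. She should check whether the probe extends into retained exons, and look for truncated transcripts by RT-PCR across the deletion.

After setting dot and intensity thresholds on control and null tissue, she should score blind. For each cell type, the positive fractions give retention as (conditional − null) / (control − null). Selectivity means nearly zero in D1 and nearly 100% in D2.

The evidence for D2 loss is narrow and its cause unproven, so her allele may pass. If both types lose signal, however, she cannot assign a phenotype to D1 cells alone.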